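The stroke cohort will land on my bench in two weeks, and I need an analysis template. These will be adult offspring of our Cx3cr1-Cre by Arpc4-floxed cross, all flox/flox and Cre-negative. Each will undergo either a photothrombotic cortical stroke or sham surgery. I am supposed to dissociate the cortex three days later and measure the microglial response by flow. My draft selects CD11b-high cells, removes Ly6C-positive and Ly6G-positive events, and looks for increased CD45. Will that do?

Every one of these mice is Cre-negative, so the floxed gene still works and their microglia grew up with Arp2/3. I would redraw the template for their Cre-positive, flox/flox siblings. In those adults, developmental Arpc4 loss leaves reactive microglia CD45-low and produces a CD11b-low population that my gate would drop.

Without the deletion, I have an ordinary stroke experiment, and stroke raises microglial CD45 in otherwise normal mice. I will keep the CD11b-high gate, leave the usual room for CD45 to climb, and compare the stroke group with the shams.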